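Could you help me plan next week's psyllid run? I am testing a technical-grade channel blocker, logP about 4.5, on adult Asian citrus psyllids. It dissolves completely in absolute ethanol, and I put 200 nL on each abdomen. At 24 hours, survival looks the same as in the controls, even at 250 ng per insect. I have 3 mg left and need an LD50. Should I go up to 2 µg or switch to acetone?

First repeat your present doses with 0.01% Tween-80 in the ethanol. A fully dissolved lipophilic compound can appear inactive without surfactant, probably because it spreads and penetrates poorly on wax. Potency can be understated tenfold or more.

Bring 100 µL Tween-80 to 10 mL with ethanol, then dilute hundredfold in ethanol. Use this for the stock, every dilution and the control. Evidence covers few compounds, so run matched ethanol-only doses with their own control. Killing only with Tween means formulation was limiting. Change solvent or raise the dose only if both fail.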